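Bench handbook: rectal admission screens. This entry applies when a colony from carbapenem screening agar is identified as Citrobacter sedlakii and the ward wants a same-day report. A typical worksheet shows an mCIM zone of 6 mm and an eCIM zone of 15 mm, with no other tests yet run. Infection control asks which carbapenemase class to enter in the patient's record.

This species carries SED-1, a chromosomal serine β-lactamase that may exhaust the disk at heavy inoculum. EDTA may then suppress the cells, mimicking metallo-β-lactamase (MBL) inhibition. Evidence for this is thin, so test each isolate.

1. Report "mCIM/eCIM positive; carbapenemase and class unconfirmed" and maintain precautions.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, because selective growth does not prove resistance.
3. Repeat the mCIM with imipenem and imipenem-relebactam, alongside serine and MBL controls. Zone recovery with relebactam supports a serine enzyme.
4. Finish inhibitor testing or sequencing before lifting precautions, because true MBL producers can test susceptible and PCR negative.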